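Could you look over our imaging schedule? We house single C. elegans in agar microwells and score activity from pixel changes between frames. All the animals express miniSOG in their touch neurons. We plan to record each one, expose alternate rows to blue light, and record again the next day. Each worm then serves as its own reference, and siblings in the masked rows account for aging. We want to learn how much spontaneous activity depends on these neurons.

Reserve wells for background-matched worms without the transgene. MiniSOG in touch neurons can depress crawling before any exposure, so your first recordings and masked siblings could share the same defect. A before-and-after design would then show little change even if the neurons matter. Not every lab sees this, so test your line.

1. Distribute carriers and noncarriers across exposed and masked rows. Add mec-4 loss-of-function animals to verify that pixel changes reveal lethargy.

2. Use hermaphrodites on food, where lethargy is clearest. Leave them undisturbed for 30 minutes before each 15-minute recording, and keep blue light out of the imaging.

3. Compare unexposed carriers with unexposed noncarriers first.

4. Compute each worm's change in activity. The added ablation effect is the exposed-minus-masked difference in that change for carriers, minus the same difference for noncarriers. Account for plate and day in your confidence intervals.

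5. If carriers start out sluggish, treat a null as unresolved, and try another line and acute ACR1 silencing. If they start normally and light alone does nothing, your original design is valid.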